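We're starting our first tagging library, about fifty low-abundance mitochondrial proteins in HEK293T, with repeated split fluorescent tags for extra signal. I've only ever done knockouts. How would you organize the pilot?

I'd pilot six targets spanning your compartments and expression levels, plus abundant controls such as TOMM20 and a matrix protein. Check topology first, because the large fragment must share the tag's compartment, and cytosolic GFP1-10 won't report matrix proteins. Make and validate a stable line for each compartment needed.

Tag C-termini to preserve presequences, except where that end carries targeting information, as in tail-anchored proteins. Electroporate about 100 pmol Cas9 RNP per 200,000 cells, trying two guides cutting within 10 bp of the insertion, with donors that prevent recutting.

Compare one and four copies. One fits a 200-base oligo, while four needs a longer, codon-varied donor. GFP11 repeats work unmodified, but native mNeonGreen3A repeats add little signal, probably because they stick together. To use those, replace each final Asp-Met-Met with one or two aspartates and compare array brightness before ordering donors.

Sort after about a week against the large-fragment-only line, then check junction sequences, localization and mitochondrial morphology. Genotype dark pools too, to distinguish failed editing from insufficient signal.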